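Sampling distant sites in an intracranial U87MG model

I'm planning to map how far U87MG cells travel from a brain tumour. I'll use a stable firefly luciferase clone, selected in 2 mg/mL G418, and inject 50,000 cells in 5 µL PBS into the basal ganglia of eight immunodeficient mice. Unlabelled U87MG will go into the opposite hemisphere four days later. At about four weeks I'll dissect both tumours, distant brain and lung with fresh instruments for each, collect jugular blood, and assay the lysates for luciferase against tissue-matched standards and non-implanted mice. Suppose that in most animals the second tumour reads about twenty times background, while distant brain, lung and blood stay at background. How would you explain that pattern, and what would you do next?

Light in this assay requires active luciferase. Unlabelled U87MG makes none, so a second tumour free of labelled material should read at background. Leaked enzyme is short-lived, and the negative blood and distant brain argue against general spillover. Twenty times background could nevertheless represent very few cells.

That sensitivity makes carry-over or direct contact worth considering, because a speck of the first tumour would suffice. Fresh instruments, negative distant brain and recurrence across animals make casual contamination unlikely. Contact remains possible if the masses meet at the midline, which should be evident on sectioning.

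The label or G418 selection could also have yielded an atypical clone. However, luciferase has no known role in motility, and it would have to create the spreading behaviour to overturn the reading. Clonal variation is more likely to affect its extent.

The likeliest explanation is that a small number of labelled cells reached the second tumour and persisted there preferentially. This does not establish active homing or a route. Passage across the corpus callosum or through cerebrospinal fluid, including cells displaced at injection, is plausible, and one negative blood sample cannot exclude occasional circulating cells.

The next step is to convert the signal to cell equivalents using the matched standards, then stain serial sections of intact brains for luciferase, confirming separate tumours and locating labelled cells within and between them. A contralateral PBS injection would distinguish a tumour effect from a wound effect, and an independently labelled pool would test generality.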